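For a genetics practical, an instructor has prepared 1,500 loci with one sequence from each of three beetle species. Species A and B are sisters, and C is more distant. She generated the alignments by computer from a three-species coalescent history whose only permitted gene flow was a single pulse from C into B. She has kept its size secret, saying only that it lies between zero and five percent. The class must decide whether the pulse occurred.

Trace a locus from B backwards in time. At the pulse, it enters C with probability φ and otherwise stays in B. Gene trees therefore follow the mixture (1−φ)P₀ + φP₁, where P₀ and P₁ are the coalescent distributions for the two routes.

In real groups, other lineages and exchanges also shape these trees. With one sequence per species, support for a small φ can then change with the species and events included, so both must be varied and an all-species run examined. These beetle alignments, however, were generated from exactly three species with no other gene flow. The triplet model omits nothing, and the class can simply fit it in bpp.

Absence of the pulse corresponds to φ = 0. The Bayes factor for a pulse is thus approximately the factor by which the data reduce the probability of a tiny interval near zero:

B ≈ Prior(φ<ε)/Posterior(φ<ε).

With a uniform prior and ε = 0.01, divide 0.01 by the fraction of posterior samples below 0.01. Check again with ε = 0.001. B > 100 supports the pulse, and B ≤ 0.01 rejects it. Intermediate values are inconclusive, as may well happen with a small pulse.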